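Finding places where a drug could bind is the job of FTMap, a program I'd like you to know about. It scatters simulated molecules over a protein and counts where they collect. Its pass mark, set on soluble proteins, fails many real pockets in membrane receptors, probably because their probes are drawn elsewhere or divided among adjacent spots.

Hearing researchers face something comparable when checking whether brain waves track a fluctuating tone. If they inspect only its main frequency, they miss healthy people whose response shows up only at a side frequency, possibly through differences in encoding. Each field has mistaken a common sign of the thing for a necessary one.

That brings me to your project.

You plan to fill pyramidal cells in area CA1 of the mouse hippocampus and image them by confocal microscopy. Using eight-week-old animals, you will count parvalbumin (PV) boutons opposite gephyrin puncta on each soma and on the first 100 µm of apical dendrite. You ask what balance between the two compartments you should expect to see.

Your count also hangs on a single sign, so it will reflect both where synapses are and where that sign is dependable. Your punctum threshold is the pass mark, and a synapse with receptors but little gephyrin resembles the listener who responds at another frequency.

Neither analogy tells us which compartment suffers. That clue comes from barrel cortex, where gephyrin goes undetected at a fifth to a third of somatic PV synapses and around a tenth of dendritic ones. I therefore suspect that your balance will lean falsely towards dendrites, although hippocampus may differ.

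To find out, define synapses by VGAT in the PV bouton opposite GABA-A receptor α1 on your cell, considering γ2 if subunit composition varies. Record gephyrin afterwards. Have a subset identified by electron microscopy, and measure how many each marker misses in each compartment. After removing chance appositions, divide each compartment's count by its detection rate, and only then take your ratio.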